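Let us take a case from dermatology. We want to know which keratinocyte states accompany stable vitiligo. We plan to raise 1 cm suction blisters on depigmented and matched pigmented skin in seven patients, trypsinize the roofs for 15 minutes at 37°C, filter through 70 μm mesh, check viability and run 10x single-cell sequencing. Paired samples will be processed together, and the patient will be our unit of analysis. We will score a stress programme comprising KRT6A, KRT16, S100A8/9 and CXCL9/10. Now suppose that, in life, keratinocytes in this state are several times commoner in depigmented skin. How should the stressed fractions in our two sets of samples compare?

The first thing to weigh is whether sampling could create the state you are scoring. Suction injures the epidermis, and KRT6A, KRT16 and S100A8/9 are wound-response genes, so a comparison of blisters with surgically collected skin could be misleading. Here, though, both sites are blistered in the same patient and processed together. To erase a several-fold difference, the procedure would have to push a large share of keratinocytes into this state at both sites. Blistering usually takes roughly an hour or two, and trypsinization adds only 15 minutes. That readily induces immediate-early and heat-shock transcripts such as FOS, JUN and HSPA1A, but your keratin and S100 programme generally builds over several hours or longer, and CXCL9/10 depend mainly on interferon signalling. A small shared background is plausible and would narrow the ratio. For example, true fractions of 12% and 3% would become about 14% and 5%. Recording blistering times will show whether one site was consistently exposed for longer.

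Selective recovery is the other consideration. The blister splits at the dermal–epidermal junction, so the roof contains basal and suprabasal keratinocytes, although brief trypsinization favours the lower layers. To hide the difference, stressed cells would have to be almost entirely missed, or lost several times more readily from depigmented skin. Neither seems likely for living keratinocytes from matched sites handled identically. Use keratinocytes as the denominator, so that melanocyte loss and immune infiltration don't affect the fraction.

You should therefore see a clearly higher stressed fraction in the depigmented samples, in most or all of the seven pairs. It should still be roughly several-fold higher, perhaps somewhat compressed by shared background. The absolute percentages may differ from those in intact skin, but the paired comparison should reflect the real enrichment.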